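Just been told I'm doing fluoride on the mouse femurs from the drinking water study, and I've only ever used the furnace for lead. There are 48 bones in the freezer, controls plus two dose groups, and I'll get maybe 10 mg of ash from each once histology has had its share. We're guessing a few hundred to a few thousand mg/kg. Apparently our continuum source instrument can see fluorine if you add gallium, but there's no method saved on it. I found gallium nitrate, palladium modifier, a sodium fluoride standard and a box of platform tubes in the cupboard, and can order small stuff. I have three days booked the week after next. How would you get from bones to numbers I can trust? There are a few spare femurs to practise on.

I'd dissolve the ash, dilute heavily and measure gallium monofluoride (GaF) absorption at 211.248 nm. Order zirconyl nitrate for coating tubes, sodium acetate and a bone reference material with a stated fluoride value.

Beforehand, ash the same region of each cleaned femur overnight at 550 °C. Dissolve 5 mg in 1 mL of 0.5 M nitric acid, cold in capped plastic to avoid losing HF, and dilute to 50 mL. Ash containing 300 to 3000 mg/kg then gives 30 to 300 µg/L. Avoid hydrochloric acid, which suppresses the signal.

On day one, coat the platform with about six 40 µL injections of 1 g/L zirconium, drying and heating each to around 1100 °C. Start with 10 µL sample, 10 µL of 10 g/L gallium, and 5 µL each of 1 g/L palladium and 10 g/L sodium acetate. Try 550 °C pyrolysis, 1300 °C measurement and 2400 °C cleanout. Scan the measurement temperature from 1000 to 1600 °C with a standard and a spare bone solution, and work just above the signal maximum. Bone ash is mostly calcium phosphate, and extra heat can increase both calcium suppression and phosphate's spectral overlap. Calibrate over 0 to 200 µg/L, diluting anything beyond the linear range.

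Spend day two on the spares and reference material, aiming for 90 to 110% recovery and agreement between two dilutions. If calcium suppresses the signal or phosphate inflates it, dilute further or match the standards for calcium and phosphate.

On day three, run randomised duplicates with preparation blanks and a check standard every ten samples. Keep the solutions, as a fluoride electrode with TISAB is your fallback.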